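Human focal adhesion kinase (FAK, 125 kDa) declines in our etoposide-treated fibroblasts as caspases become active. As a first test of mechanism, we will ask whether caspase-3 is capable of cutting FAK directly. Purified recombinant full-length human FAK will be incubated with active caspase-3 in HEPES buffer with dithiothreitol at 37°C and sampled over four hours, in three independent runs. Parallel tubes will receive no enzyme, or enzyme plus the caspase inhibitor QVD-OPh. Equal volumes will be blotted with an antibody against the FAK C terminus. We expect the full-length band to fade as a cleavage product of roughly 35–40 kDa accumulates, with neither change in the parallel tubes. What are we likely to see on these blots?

I need to know first whether human FAK offers caspase-3 a site that would give this fragment. It carries a DQTD motif ending at Asp772, which fits the enzyme's DXXD preference. The motif lies in the flexible region between the kinase and focal adhesion targeting domains, so I expect it to be accessible without phosphorylation or a binding partner. The substrate is human and full length, so I needn't worry about species differences or a missing site.

Cutting there releases about 280 of the 1,052 residues, or roughly 31 kDa. A proline-rich piece like this can run somewhat slowly, which makes an apparent mass near 35 kDa reasonable. The other piece would be around 85–90 kDa.

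Could the antibody miss the product? A C-terminal epitope should stay with the small fragment, leaving the large one invisible. Further trimming could destroy the epitope, but the targeting domain is a compact helical bundle, and the time course should catch the fragment as it forms. A slower cut further upstream would only add a somewhat larger band.

Next I consider the reaction itself. HEPES with dithiothreitol suits this cysteine protease, and even if activity wanes over four hours, the cuts already made will persist. FAK could stick to the tube or degrade at 37°C, but the no-enzyme tube would reveal that. A contaminating non-caspase protease should keep cutting despite QVD-OPh, whose irreversible inhibition of caspase-3 is not undone by the reductant. Equal volumes are appropriate because each reaction starts with a fixed amount of purified substrate.

Cleavage in a tube wouldn't establish what removes FAK in the fibroblasts, but the question is only whether caspase-3 can cut it, so nothing here calls for a change.

I expect the 125 kDa band to fade, perhaps incompletely, as a C-terminal product near 35 kDa accumulates, with FAK staying essentially intact in both parallel tubes. I would run the experiment as planned.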